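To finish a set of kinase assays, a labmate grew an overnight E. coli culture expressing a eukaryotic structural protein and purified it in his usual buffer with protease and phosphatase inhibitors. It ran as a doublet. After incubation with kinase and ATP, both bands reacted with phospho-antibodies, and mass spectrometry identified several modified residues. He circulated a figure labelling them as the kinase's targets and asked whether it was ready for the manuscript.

The figure needs a baseline measured on the same preparation. E. coli contains protein kinases, so a eukaryotic protein needs no kinase domain to arrive with phosphate on serine, threonine and tyrosine. That phosphate can show on blots and in spectra, creating false targets or masking a true increase. He should proceed as follows.

1. Examine the untreated protein first, by blot and by mass spectrometry with all three modifications allowed. This matters most. Phosphopeptides, or signal lost on phosphatase treatment, indicate real phosphate, so he should not write a band off as nonspecific.

2. Assess the two bands individually. The faster one may be phosphorylated too.

3. Draw every sample from one batch. His inhibitors may have preserved bacterial phosphate, and changing the buffer may change the doublet.

4. Verify any attempt at dephosphorylation. Lambda phosphatase may clear one band and merely weaken another, while alkaline phosphatases may make no visible difference. Persistence does not prove an antibody artefact. The phosphatase must be removed or inhibited before kinase goes in.

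5. Measure new incorporation, ideally with gamma-labelled radioactive ATP, since existing phosphate carries no label. Run controls lacking substrate, lacking kinase and containing inactive kinase.

6. If staying with antibodies, use unsaturated exposures and calculate: increase = (signal ÷ substrate amount) in the complete reaction − (signal ÷ substrate amount) without kinase. Believe it only if it repeats and requires both ATP and active kinase.

7. Map treated and untreated material side by side. Assign only sites that appear or grow, then check that mutating them lowers fresh incorporation. Stretches without peptide coverage stay unknown. Sites acquired in bacteria may be unused in the native organism, even if software predicts them.

The evidence for this background is narrow and does not establish its frequency. If his first check finds nothing, he can continue with the usual controls.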